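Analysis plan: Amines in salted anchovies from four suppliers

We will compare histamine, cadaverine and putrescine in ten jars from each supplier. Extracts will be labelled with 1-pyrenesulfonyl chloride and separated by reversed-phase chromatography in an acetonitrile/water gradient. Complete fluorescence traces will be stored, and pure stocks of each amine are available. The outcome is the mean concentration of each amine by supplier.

Each recorded peak represents a labelled product, and one amine may form several. Histamine can produce three widely spaced excimer peaks sharing one doubly labelled mass, while linear polyamines produce one apiece. Because supporting evidence is sparse, we will map the whole gradient using histamine-only standards, retaining excimer peaks that increase with concentration and are absent from reagent blanks.

Histamine response will be their summed area in calibrants and anchovies, since any individual peak's share could vary. To avoid overstating cadaverine, we will require resolution of at least 1.5 from the histamine peak following it.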